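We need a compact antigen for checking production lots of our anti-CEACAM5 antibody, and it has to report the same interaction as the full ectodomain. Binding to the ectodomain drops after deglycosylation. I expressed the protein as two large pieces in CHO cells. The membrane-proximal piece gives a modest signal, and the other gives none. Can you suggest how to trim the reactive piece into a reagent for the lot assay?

Hold off on trimming, or your assay could monitor an incidental interaction. Screen every individual domain from both pieces against the full ectodomain. A silent piece can contain a strongly reactive domain despite a shared CHO host, although documented examples are few.

In each reactive domain, eliminate all N-glycan sites one at a time, whether complex or oligomannose. Divide each mutant's titration area by the wild-type area. Transfer mutations with low ratios into the ectodomain, separately and combined. Adopt the small reagent only if the same sites matter in both proteins.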